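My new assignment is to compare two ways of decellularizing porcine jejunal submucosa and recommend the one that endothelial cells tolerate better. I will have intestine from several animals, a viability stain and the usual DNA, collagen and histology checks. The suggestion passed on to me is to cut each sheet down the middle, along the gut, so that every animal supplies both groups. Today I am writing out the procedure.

Pairing by animal makes sense, but are the halves the same material? This tissue has a smooth region beside a wrinkled one, and that cut could separate them. After a week, endothelial viability may be tens of points higher on the smooth part, enough to put my protocols in the wrong order. My routine checks could all match without revealing it, and extra animals cut the same way would repeat the error.

Once the serosa is off, I will photograph each sheet, label the regions by appearance and cut along their boundary. Thickness and native DNA will support my labels. Pieces from each region will then go at random to both protocols.

I will culture for at least seven days, since the early leader may fall behind. For each region, I will calculate one protocol difference per animal and report the mean with its confidence interval. I will pool regions only if those differences agree.

The regional effect has little independent confirmation, so I will also compare smooth with wrinkled pieces treated identically.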